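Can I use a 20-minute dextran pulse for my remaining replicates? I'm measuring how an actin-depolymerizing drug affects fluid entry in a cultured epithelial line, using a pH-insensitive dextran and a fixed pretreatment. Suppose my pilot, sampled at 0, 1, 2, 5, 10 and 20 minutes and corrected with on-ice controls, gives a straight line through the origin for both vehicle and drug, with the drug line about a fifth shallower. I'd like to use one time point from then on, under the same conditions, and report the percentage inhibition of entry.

A hasty reading would dismiss your modest inhibition as the remnant of a much larger defect, and would send you off to do efflux experiments you don't need.

That worry has a real basis. In cells that recycle fluid rapidly, as Drosophila S2R+ cells do, Latrunculin A inhibits exit as well as entry. Control cells lose tracer during a long pulse while treated cells retain more of theirs, so the gap between them narrows. The signs would be a control curve that bends over and a treated-to-control ratio that climbs with time.

In the pilot you describe, both curves are straight from zero through 20 minutes, including the 1-minute point. The ratio is therefore the same early and late, and the long pulse measures entry adequately. You can run the usual assay as follows.

1. Keep the cells, temperature, drug concentration and dextran concentration the same as in the pilot.
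2. Give drug and vehicle dishes the same pretreatment as before, with equal amounts of solvent.
3. Add dextran for 20 minutes, keeping the drug or vehicle present. Expose a parallel set on ice for background.
4. Stop all dishes with the same cold washes, fix them, and measure fluorescence per cell with identical settings.
5. Subtract the on-ice value from each group. Divide by 20 if you want a rate in fluorescence units per minute.
6. Calculate percentage inhibition as 100 × (1 − corrected drug signal/corrected vehicle signal).
7. Repeat on independent cultures, and give the mean and its uncertainty across those cultures.

Show the pilot time course with your results, since it is what justifies the single time point. Go ahead with the 20-minute pulse, and if the replicates agree with the pilot, report that the drug reduces fluid entry by about a fifth.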